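Oiling a small aperture helps an artificial membrane seal across it for electrical recording. Pure lipid accepts either hexadecane or a mixture with silicone oil. A lipid-polymer blend can leak with the mixture, possibly because leftover oil disrupts its packing, so using that mixture throughout makes the polymer seem defective.

Vaccine comparisons can go similarly astray. A protein formulation that activates rare B cells when injected into a mouse's abdomen may scarcely do so in muscle, possibly through loss of structure. Since mRNA works in muscle, matching the routes exaggerates its advantage.

The mechanisms need have nothing in common. In each case, the standardised condition lies within one candidate's working range and outside the other's.

**Worked case**

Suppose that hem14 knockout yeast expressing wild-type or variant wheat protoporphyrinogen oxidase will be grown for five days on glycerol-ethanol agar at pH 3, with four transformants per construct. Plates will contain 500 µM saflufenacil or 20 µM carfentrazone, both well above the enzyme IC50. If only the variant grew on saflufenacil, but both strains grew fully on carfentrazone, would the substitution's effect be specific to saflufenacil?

Here the standardised condition is acidity, and the candidates are the herbicides. Saflufenacil benefits from pH 3, probably because it is about 96% uncharged and enters readily. Carfentrazone is weaker there than at pH 6, an empirical fact that this explanation does not cover. With wild type uninhibited, the variant has no opportunity to show an advantage, and real cross-resistance could be missed.

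Specificity can be judged only after pH and dose have been set for each herbicide. Effective plate doses can reach 200–600 times the IC50. Retain the saflufenacil condition, and titrate carfentrazone on wild type in twofold steps around 100 µM at both pH values, expecting pH 6 to serve better. Where wild-type growth nearly vanishes, compare the strains against controls matched for pH and DMSO. Some potent inhibitors, including fomesafen, may reach that point at neither pH, and must be examined in enzyme or whole-plant assays.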